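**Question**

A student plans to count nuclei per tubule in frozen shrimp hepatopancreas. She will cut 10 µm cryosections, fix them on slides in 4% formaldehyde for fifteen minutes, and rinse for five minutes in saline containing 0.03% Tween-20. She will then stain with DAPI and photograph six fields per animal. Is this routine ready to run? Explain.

**Model answer**

A membrane-disrupting step follows freezing, which has itself disrupted the sample. Stacked treatments can overshoot, destroying more than they make accessible. This happens when nuclei are isolated from this organ: thawing in buffer liberates them, and Tween can then degrade them, probably through direct contact. Isolation therefore uses two minutes of mechanical disruption and straining, without detergent.

Such losses need unfixed nuclei that can fall apart in suspension, and this plan has none. Formaldehyde cross-links nuclear proteins and holds the chromatin in place before any Tween arrives. Mild detergent rinses are standard for fixed sections. The routine is ready, and she should fix, rinse, stain and count as written.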